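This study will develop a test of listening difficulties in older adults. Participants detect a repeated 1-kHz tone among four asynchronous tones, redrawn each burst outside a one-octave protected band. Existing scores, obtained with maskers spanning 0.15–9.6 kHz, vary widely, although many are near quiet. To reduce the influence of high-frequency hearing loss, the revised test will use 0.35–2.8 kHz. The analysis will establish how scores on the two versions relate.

The usual first step would be to adjust the old scores for density, adding 10 log10(5/2), or 4 dB. We will not rely on this conversion. Gathering random tones around the signal undermines segregation and can produce as much masking as tones inside the protected band. Track settings will therefore accommodate a rise of about 20 dB. This allowance is provisional and needs piloting in older adults.

Each participant will complete interleaved runs in quiet, with both ranges, and with an energetic reference. The reference will preserve tone count, level and timing but place the tones within a third of an octave of 1 kHz. An additional condition will match tones per octave across ranges.

We will express thresholds relative to quiet and compare each revised score with both the density forecast and the reference, expecting the reference to be closer. We will also compare interquartile ranges. Good performers should worsen most and heavily masked participants least, so the revised test may distinguish people less clearly. If so, no constant correction will suffice, and we will collect new norms.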